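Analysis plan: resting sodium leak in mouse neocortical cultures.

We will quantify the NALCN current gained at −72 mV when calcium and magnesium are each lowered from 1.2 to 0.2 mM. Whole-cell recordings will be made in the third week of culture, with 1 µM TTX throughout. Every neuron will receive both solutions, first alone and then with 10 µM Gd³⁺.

The Gd³⁺-sensitive, low-minus-normal current, D(V), will be measured from −100 to −50 mV. Our primary estimate will be 0.72 × D(−100), which scales by driving force assuming reversal at 0 mV.

D(−72) will be reported only as net current, because an outward current, also blocked by Gd³⁺, may cancel NALCN there. Since that current is poorly characterized, we will check for strongly negative reversal and require D/V to plateau near −100 mV.

We will treat the estimate as approximate, never as a ceiling. It presumes ohmic behavior, whereas hyperpolarization can reduce NALCN conductance in cell lines, which would bias it low.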